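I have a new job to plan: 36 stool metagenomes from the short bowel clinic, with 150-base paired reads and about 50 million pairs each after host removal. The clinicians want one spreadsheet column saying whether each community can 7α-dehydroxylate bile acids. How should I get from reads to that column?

Whatever I choose, markers will be standing in for a population, in a setting far from normal. Anything else that carries them will be swept in. I remember that activating mouse nerves by their Piezo2 lineage, to study the colon, disrupts breathing in females, probably because lung nerves share the marker.

My markers are bai genes, and my unwanted carriers would probably be nonproducers with similar enzymes. I'd write "yes" too often. Demanding agreement won't save me, since baiA, baiB, baiCD, baiF and baiH can all show up in these patients with next to no secondary bile acids.

So baiE decides, provisionally, with baiG and baiI reassuring if present and inconclusive if absent. I'll gather references from Clostridium scindens, uncultured Oscillospiraceae, Dorea AM58-8 and Eubacterium c-25, starting at 80% identity over 30 residues and two independent fragments. If hits are sparse, I'll widen that collection, because dropping the threshold risks baiE-like genes outside the operon.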